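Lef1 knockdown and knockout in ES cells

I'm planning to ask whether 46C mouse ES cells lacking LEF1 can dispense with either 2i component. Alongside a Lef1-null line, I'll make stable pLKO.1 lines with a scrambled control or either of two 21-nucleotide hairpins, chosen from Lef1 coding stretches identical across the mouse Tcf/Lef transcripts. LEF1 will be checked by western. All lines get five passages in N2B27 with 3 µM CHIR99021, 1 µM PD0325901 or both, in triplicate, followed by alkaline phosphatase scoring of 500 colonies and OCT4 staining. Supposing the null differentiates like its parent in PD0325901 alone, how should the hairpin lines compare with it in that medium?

My first thought is that a knockdown should resemble a weaker version of the null, but that requires the hairpins to be specific. Chance seed matches could silence unrelated genes, though two different hairpins are unlikely to share such an effect. Here there is a much more direct problem: both were chosen from stretches identical across the Tcf/Lef transcripts. They are perfect matches to Tcf7, Tcf7l1 and Tcf7l2 as well as Lef1, so I expect them to knock down the family.

Which member matters most in this medium? TCF7L1, also called TCF3, is abundant in mouse ES cells and represses pluripotency genes such as Esrrb and Nanog. CHIR99021 supports self-renewal largely by stabilising β-catenin, which relieves that repression. Depleting TCF7L1 therefore does much of CHIR's job, and that is just what cells in PD0325901 alone are missing. The Lef1 null keeps its TCF7L1, so it still differentiates.

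Could losing the activating members, such as TCF7, cancel the benefit? I doubt it, because without CHIR there is little β-catenin signal for them to transmit, and relief of repression should dominate. Weak knockdown could limit the rescue, but hairpins that deplete LEF1 well should also substantially reduce a transcript carrying the same target, and five passages will enrich the cells that self-renew best.

So I expect both hairpin lines to do better than the null in PD0325901 alone, retaining clearly more alkaline phosphatase-positive, OCT4-positive colonies while the null, parent and scrambled control differentiate. The extent will depend on TCF7L1 depletion. Agreement between the hairpins and a clean LEF1 western would look convincing, but would not show that losing LEF1 replaces CHIR. I'd redesign them against sequences unique to Lef1 and blot for TCF7L1 and TCF7 too. Putting the present hairpins into the null would test this directly, since any rescue there cannot come from LEF1 loss.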